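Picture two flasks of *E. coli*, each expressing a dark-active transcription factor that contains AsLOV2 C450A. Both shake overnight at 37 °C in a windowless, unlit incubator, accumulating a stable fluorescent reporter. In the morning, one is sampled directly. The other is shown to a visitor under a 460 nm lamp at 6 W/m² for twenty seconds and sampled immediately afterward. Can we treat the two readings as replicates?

People ordinarily assume that C450A ignores light, an assumption that breaks down under hours of continuous blue illumination. A whole night beneath this lamp could turn the hybrid off. But our flask had twenty seconds. Irradiance times duration gives 120 J/m², about three thousand times less than an overnight dose, and the reporter had already been made. This is the kind of brief handling the mutation protects against. So yes, expect matching values. Divide each fluorescence reading by its culture density and average the two as usual.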